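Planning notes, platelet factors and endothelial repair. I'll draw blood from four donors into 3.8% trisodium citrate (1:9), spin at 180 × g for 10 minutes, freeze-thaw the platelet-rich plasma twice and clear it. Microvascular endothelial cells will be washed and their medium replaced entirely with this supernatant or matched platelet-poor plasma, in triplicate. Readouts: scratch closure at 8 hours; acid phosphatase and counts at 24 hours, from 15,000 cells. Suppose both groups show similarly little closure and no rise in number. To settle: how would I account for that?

Platelet factors should largely survive the preparation. The gentle spin retains platelets in plasma, freeze-thawing releases their contents, and clearing removes mainly debris. Some factor will be lost with the pellet, but hardly enough to erase the response.

Citrate follows the same route. The stock is about 129 mM, giving 13 mM in blood and roughly 20 mM in plasma because it stays outside the cells. Nothing removes it, and complete medium replacement leaves it undiluted. Against about 2 mM calcium and under 1 mM magnesium, this excess reduces free calcium to roughly tens of micromolar and also binds magnesium. Cadherin junctions, integrin adhesion, migration and proliferation will all suffer. Rounded cells may then be lost during washing, lowering both counts and acid phosphatase.

The likeliest explanation is therefore divalent cation chelation in both groups, so the result cannot show that platelet factors are inactive. The preparations should be diluted to about 5–10% in calcium-containing medium, with heparin to prevent clotting and with ionised calcium checked. Alternatively, both can be recalcified, allowed to clot and cleared. Normal growth medium with and without matched citrate would confirm the cause.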